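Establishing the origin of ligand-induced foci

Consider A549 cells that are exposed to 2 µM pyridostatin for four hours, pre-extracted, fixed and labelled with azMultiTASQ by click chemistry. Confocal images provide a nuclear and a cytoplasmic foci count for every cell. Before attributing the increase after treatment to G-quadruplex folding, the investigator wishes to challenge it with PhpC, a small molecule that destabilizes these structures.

The challenge requires its own baseline. Although PhpC is a destabilizer, it can raise counts in this preparation, roughly 1.5-fold in nuclei and severalfold in cytoplasm. Doubly treated cells may thus match or exceed those given pyridostatin alone even when the ligand's effect is suppressed. The rise is not widely replicated and should be measured in every experiment.

1. Prepare vehicle (V), ligand (L), PhpC (P) and PhpC plus ligand (PL) samples, adding 20 µM PhpC one hour ahead of the ligand.
2. Stain the fixed cells with 20 µM probe for one hour, then attach the dye.
3. Count each compartment at constant thresholds, omitting nucleoli.
4. Compute R = (PL/P)/(L/V) from each independent experiment's means, and test log R against zero.

Suppression is indicated when L/V is clearly greater than one and R is less than one. An elevated baseline reduces ratios automatically, so PL − P must also be below L − V, and crowding must not have capped the counts. P/V is reported as a separate result.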